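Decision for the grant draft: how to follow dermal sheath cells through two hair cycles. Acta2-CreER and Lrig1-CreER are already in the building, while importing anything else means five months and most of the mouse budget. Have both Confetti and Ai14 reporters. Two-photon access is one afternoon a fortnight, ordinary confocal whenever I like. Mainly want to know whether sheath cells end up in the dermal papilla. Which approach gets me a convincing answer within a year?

Use Acta2-CreER with Ai14 and confocal imaging at fixed timepoints. Acta2 labels the sheath, whereas Lrig1 isn't sheath-specific.

Pilot tamoxifen during first anagen, around P28, at 75 mg/kg daily for three days. Collect a baseline a week after the last dose, then at telogen and in each of the next two anagens, depilating to keep on schedule. Allow five mice per timepoint and about 50 whole follicles each, scoring z-stacks with a papilla marker such as LEF1. That should take six to nine months, including breeding.

The claim rests on papillae being unlabelled at baseline, so check that first and include age-matched oil controls for leak.

Add Confetti only if you need clonal evidence. Keep two-photon optional, since fortnightly sessions would miss the cells crossing.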